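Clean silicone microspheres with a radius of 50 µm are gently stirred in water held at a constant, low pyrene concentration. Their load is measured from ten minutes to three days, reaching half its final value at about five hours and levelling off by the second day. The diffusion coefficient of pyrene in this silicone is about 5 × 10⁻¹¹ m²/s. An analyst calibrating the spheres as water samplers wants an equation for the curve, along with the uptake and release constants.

Such a curve arises as molecules cross a thin film of water around each sphere and then spread through the polymer. When that spreading is slow, developing internal diffusion layers produce an early burst of uptake, and an exponential forced through zero overestimates the rate constant.

Here the spreading time for radius a and diffusion coefficient D is of order a²/D = (5 × 10⁻⁵ m)²/(5 × 10⁻¹¹ m²/s), or 50 seconds. Uptake takes hours, so the interior is effectively uniform throughout. Internal diffusion creates no appreciable burst, and the standard derivation applies.

1. Let q be the load and Cw the water concentration, both per unit mass. With linear partitioning, the equilibrium load is qe = K·Cw, where K is the partition coefficient.

2. Because each sphere is uniform, the water touching it has concentration q/K. Transport across the film is proportional to the concentration difference, so dq/dt = ku(Cw − q/K), where ku is the uptake constant.

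3. Define k = ku/K. The balance becomes dq/dt = k(qe − q), with the same k at early and late times. Setting Cw to zero gives dq/dt = −kq, which shows that k is also the release constant.

4. Integrate from q(0) = 0 at constant Cw to obtain q = qe[1 − exp(−kt)].

5. Fit this equation to the measured loads by nonlinear least squares, leaving the intercept at zero. Use the final load as the first guess for qe, and ln 2 divided by five hours, about 0.14 per hour, as the first guess for k. Check as usual that the residuals show no trend with time.

6. From the fitted values, calculate K = qe/Cw and ku = K·k, and report them with k and their uncertainties.

The ordinary two-parameter exponential is therefore sufficient for this calibration. Since the water film controls the rate, both rate constants apply to the stirring conditions used.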